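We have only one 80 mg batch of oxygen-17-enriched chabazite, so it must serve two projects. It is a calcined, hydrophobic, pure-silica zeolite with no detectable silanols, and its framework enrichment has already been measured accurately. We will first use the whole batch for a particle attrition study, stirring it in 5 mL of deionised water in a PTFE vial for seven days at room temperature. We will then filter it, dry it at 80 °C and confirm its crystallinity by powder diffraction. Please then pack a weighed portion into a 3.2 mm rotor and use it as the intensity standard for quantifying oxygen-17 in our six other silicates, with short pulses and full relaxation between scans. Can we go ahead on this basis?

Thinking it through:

Short pulses and full relaxation take care of the main spectroscopic differences between the standard and the six silicates, namely quadrupolar nutation and saturation. Retained water could inflate the weighed mass, but a hydrophobic silica dried at 80 °C should hold little. Dissolution is also minor, since a silica solubility of around 0.1 mg per mL would remove only about 0.5 mg, and the portion is weighed afterwards.

The remaining question is whether the powder in the rotor still has the enrichment that was measured. Eighty milligrams of SiO2 is 1.33 mmol, containing about 2.7 mmol of oxygen. Five millilitres of water contains about 280 mmol of oxygen, only 0.04% of it oxygen-17. With this hundredfold excess, any framework site that exchanges effectively loses its label, and complete equilibration would leave about 1% of the original excess enrichment.

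Hydrophobicity and the absence of silanols should slow exchange, but they do not guarantee a week of protection. Siloxane bonds can open by hydrolysis and close again with a different oxygen atom, leaving the framework intact. Chabazite's pores are wide enough to admit water, placing essentially every oxygen beside a potential pathway. Attrition also breaks crystals and creates fresh, hydroxylated surfaces, so the starting description may cease to apply during stirring. Powder diffraction would not reveal exchange, because it is blind to oxygen isotopes. If the standard lost a fifth of its label, all six silicates would be overestimated by 25%, with nothing in their mutual agreement to expose the error.

The projects should be run in the opposite order. The extent of exchange is uncertain, but I consider the risk substantial enough that the old enrichment value could not be trusted after stirring. Pack the untouched zeolite, run it with the six silicates, and then recover the powder for the attrition study. NMR consumes none of the material, so the single batch can still serve both purposes.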